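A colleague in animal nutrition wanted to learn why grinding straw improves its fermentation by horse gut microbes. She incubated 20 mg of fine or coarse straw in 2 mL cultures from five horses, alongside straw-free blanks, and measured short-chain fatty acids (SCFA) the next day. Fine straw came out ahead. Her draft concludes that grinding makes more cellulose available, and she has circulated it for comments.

The blanks lack both food and particles, so they cannot tell those two influences apart. Non-nutritive particles can themselves give gut communities a modest SCFA boost, larger for finer particles, even after 24 hours in 5% glucose. The evidence is limited and differs between labs, so she should test whether horse communities respond.

I recommend adding washed glass beads in both straw sizes, at several masses between 0 and 500 mg per tube, using the same horses. Putting beads into her unfed blanks would reveal little, because there is almost nothing to ferment. Bead tubes and bead-free controls need equal glucose, at 5% in one series and at a level giving straw-like yields in another.

She should fit SCFA ~ bead size + bead mass + (1 | horse), then compare the fine-minus-coarse gaps for beads and straw at similar surface area. Measuring pH with and without inoculum, and trying plastic beads, would help expose alkali leaching from glass. The matching and leaching precautions are untested, and any subtraction will be rough. If beads reproduce part of the gap, she should soften her cellulose claim.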